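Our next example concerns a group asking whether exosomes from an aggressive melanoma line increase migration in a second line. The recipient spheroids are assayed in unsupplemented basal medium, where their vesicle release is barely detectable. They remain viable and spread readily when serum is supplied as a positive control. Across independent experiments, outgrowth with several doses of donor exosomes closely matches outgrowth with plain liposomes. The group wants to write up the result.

Notice that these recipients release almost no vesicles and have no added growth factors. Donor exosomes can look falsely inactive when cells already have plenty of their own in a rich medium. In that situation, you would lower secretion with GW4869 and test for rescue. Here there is little to suppress, and the serum control shows room to move faster. So use the ordinary comparison. Normalise area to time zero, estimate exosomes minus liposomes with a confidence interval, and report no detectable promotion of migration at these doses under these conditions.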